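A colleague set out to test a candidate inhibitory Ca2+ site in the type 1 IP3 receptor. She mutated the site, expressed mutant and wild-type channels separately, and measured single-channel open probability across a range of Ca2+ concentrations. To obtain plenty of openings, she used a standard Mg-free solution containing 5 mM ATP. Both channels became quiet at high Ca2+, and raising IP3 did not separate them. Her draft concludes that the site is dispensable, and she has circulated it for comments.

The conclusion goes beyond the recordings, which show only that the mutant closes when free ATP is saturating. Most cellular ATP is bound to Mg2+, whereas it is the free form that adjusts this receptor's Ca2+ sensitivity, with half-maximal effect around 150 µM. At 5 mM, a real loss of inhibition can disappear entirely. Her IP3 control does not address this.

She should repeat the comparison with 100 µM Na-ATP and 1 µM IP3, again without Mg2+, and present 5 mM as the secondary condition. Openings should remain plentiful, although the peak will move to higher Ca2+. The series should therefore run from 0.05 µM through 30, 100 and 300 µM, with extra recordings along the wild-type decline. Each solution needs a suitable chelator and its own free Ca2+ measurement.

If activation is preserved but the mutant stays more active during that decline, the site contributes to inhibition. This outcome is not guaranteed, since support for ATP masking rests on few recordings of one site. She should also examine agonist sensitivity and Ca2+ puffs in expression-matched cells before calling the site dispensable.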